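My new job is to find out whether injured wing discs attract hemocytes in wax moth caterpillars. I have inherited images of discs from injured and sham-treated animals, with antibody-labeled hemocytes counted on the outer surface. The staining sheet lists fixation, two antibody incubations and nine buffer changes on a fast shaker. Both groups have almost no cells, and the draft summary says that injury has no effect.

Nine changes on a fast shaker could have stripped off the answer. On fly discs, rough washing erases recruitment, no washing leaves variable loose cells, and three or four gentle 10-minute washes reveal it. Unequal retention is the signal. Even fly results vary between labs, so I must test this in moths. Using prelabeled hemocytes, I'll count sham and known recruiting discs after zero to five gentle washes and after full staining. If some setting leaves shams consistently low while positives retain cells, I'll hold it constant for fresh injury samples.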